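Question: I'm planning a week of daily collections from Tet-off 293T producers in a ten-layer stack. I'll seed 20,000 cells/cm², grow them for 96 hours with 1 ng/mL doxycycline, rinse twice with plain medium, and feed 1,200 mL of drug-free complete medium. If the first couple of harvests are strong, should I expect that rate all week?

Best answer: Your forecast assumes that a delicately attached layer is the same after wetting as before. Liquid can undo a weak bond to a surface, however complete the coverage looked. Surface chemists meet this when ionic liquids push aside a thin carbon film, leaving them measuring the support underneath.

Your film is the cells, and it faces two extra floods. Washed cultures can start strongly and then fade, so extrapolating may overstate your total. They tend to yield less overall, with more variation between runs. Loosened cells are the probable reason, though output can also fall with little detachment, so that isn't the whole story.

I'd skip rinsing altogether, even with medium. Just drain gently and slowly add your 1,200 mL, warmed, right away. If 20 mL stays behind, doxycycline drops below 0.02 ng/mL, and medium changes alone will induce the cells. Discard and refeed at 24 hours, then collect daily from 48. Count floating cells, and judge the run by concentration times volume, summed across all harvests.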